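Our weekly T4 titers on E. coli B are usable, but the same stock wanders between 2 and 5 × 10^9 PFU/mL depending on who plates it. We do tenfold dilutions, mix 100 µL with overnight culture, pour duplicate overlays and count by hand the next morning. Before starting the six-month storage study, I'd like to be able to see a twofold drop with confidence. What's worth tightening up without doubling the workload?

Start by having one person plate the study, or at least having everyone follow one written method. Your spread follows the operator, so dilution technique is the likeliest source. Use calibrated pipettes, change tips at every step and mix each tube identically. Replacing six tenfold steps with three hundredfold steps (50 µL into 4.95 mL of SM buffer) also saves work.

Spend that saving on three independent dilution series with one plate each, since duplicate plates from one tube cannot reveal dilution error. Adjust the last dilution to give 100 to 200 plaques and skip the uncountable plates. Counting 400 plaques in total brings counting error to about 5%.

Fix the host volume and culture age, for example 100 µL of a 16 to 18 hour culture, and use 3 mL of top agar held at 48 °C. Keep incubation time constant too. Use one top agar recipe for all six months, since a higher percentage or a switch to agarose can lower counts.

Before starting, titer the stock this way on three separate days. If the standard deviation between days is about 0.1 log10 or less, a twofold drop (0.3 log10) should show when you compare that baseline with two or three later assays. If scatter persists, have two people plate the same final dilution and count each other's plates to separate plating from counting differences.

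Finally, include a reference each session, such as single-use glycerol aliquots kept at −80 °C, so a bad plating day doesn't look like decay.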